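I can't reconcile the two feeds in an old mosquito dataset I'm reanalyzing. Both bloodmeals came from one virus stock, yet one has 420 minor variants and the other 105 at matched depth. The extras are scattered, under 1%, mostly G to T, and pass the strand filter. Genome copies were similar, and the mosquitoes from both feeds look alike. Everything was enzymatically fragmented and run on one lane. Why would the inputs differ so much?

My best bet is oxidative damage in the 420-variant sample. Oxidized guanine pairs with A during copying, producing scattered, low-frequency G to T calls. Enzymatic fragmentation rules out the usual culprit, acoustic shearing, but the RNA could have oxidized beforehand, probably in that batch of blood, though reads alone can't prove it. Heme and iron from lysed blood, longer warming, or different storage or extraction could all contribute. An error made during reverse transcription ends up in both cDNA strands, so it passes the strand filter. The similar mosquitoes fit this, although the midgut bottleneck would also remove most real variants that rare.

The quickest check is to plot all twelve substitution rates from the raw pileups, relative to the genomic RNA strand, for both bloodmeals and the mosquitoes. Excess G to T without matching C to A, confined to that bloodmeal, points to RNA damage. Then split the supporting reads by pair orientation, F1R2 versus F2R1, which an ordinary strand filter ignores. A strong skew suggests DNA damage during library preparation, while balance fits damage before or during cDNA synthesis or early amplification.

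Less likely, that library had fewer usable templates or more PCR cycles, since similar qPCR counts don't guarantee similar complexity. Compare duplication rates and any surviving notes on blood batch, sampling before or after feeding, and freeze-thaws. Also check whether the extras hit G sites regardless of codon position and create stops, as damage would.

For the reanalysis, use the 105-variant bloodmeal as the baseline for both feeds if its spectrum is clean, since counting the extras as lost in mosquitoes would exaggerate the bottleneck or purifying selection. Variants shared by both bloodmeals give a more conservative input set. If both show the excess, exclude G to T calls in the affected frequency range from every sample, mosquitoes included, and flag them as uncertain. Either way, recalculate diversity with and without G to T throughout, and see whether the feeds converge and any differences from the mosquitoes persist. Keep a blanket 1 to 2% threshold as a sensitivity check only, because it may also remove most real input variants. If you need the rarer variants and any blood-free stock survives, sequence two independent extractions and reverse transcriptions.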